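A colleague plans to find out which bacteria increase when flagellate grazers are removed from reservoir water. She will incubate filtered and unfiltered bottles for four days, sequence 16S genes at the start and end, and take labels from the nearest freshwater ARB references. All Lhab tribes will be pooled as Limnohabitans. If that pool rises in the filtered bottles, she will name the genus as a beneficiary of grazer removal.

That rise could come from outside the genus. In one version of this database, Lhab-A2 contains both LimD, a Limnohabitans lineage, and GKS16, a Polaromonas relative, so even perfect matches cannot establish genus. She should pool only Lhab-A1 and Lhab-A3, reporting Lhab-A2 and the unresolved Lhab-A4 as Comamonadaceae with tribe labels. If Lhab-A2 increases, a workable next step is to realign its sequences together with the references and named Limnohabitans, Polaromonas, Rhodoferax and Curvibacter, then check a bootstrapped tree. She should credit Limnohabitans only with those that convincingly join LimD.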